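A probe can act on a living system before measurement begins, leaving no untouched baseline. Pipettes used to find connections between rat hippocampal neurons can miss many that imaging detects. Nucleotides escaping from the approaching tips possibly suppress transmission, although the recordings look flawless.

Likewise, a sensor that consumes heme can make a bacterial mutant seem short of heme when it otherwise has a surplus. Withholding inducer doesn't cure this, possibly because some sensor is made anyway. In both, a seemingly negligible exposure may be enough.

**Worked case**

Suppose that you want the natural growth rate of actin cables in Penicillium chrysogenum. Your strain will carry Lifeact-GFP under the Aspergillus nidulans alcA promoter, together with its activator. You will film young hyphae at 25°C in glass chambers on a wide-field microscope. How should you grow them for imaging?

Lifeact reaches the cables before filming, as pipette solution may reach synapses, and is made without inducer, as the heme sensor may be. In A. nidulans, the customary carbon source, glycerol, allows enough expression to slow cables about sixfold. Suspect an underestimate in Penicillium too.

Since you cannot omit this probe, minimize it. In A. nidulans, 2% threonine plus 0.01% glucose expresses less than glycerol and largely restores dynamics. Another species needs its own calibration, so test several glucose levels around that recipe alongside glycerol. Speeds that rise as fluorescence falls would indicate interference. Use the faintest trackable condition, and compare it with a separate strain expressing GFP-tropomyosin at native levels.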